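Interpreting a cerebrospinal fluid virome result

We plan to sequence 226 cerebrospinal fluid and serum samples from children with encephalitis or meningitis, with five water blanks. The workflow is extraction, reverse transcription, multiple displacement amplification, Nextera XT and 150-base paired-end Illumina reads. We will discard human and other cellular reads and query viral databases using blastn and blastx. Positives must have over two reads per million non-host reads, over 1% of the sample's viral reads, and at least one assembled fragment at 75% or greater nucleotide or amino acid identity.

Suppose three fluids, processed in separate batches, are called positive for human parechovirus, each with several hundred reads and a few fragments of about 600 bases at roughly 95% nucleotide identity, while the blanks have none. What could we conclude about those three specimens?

This workflow copies and reads nucleic acid in the extract, then identifies it by similarity to known sequences. Amplification distorts abundance and makes some chimeras, while Illumina sequencing miscalls roughly one base in a hundred or fewer. Could such errors, or a poor database match, invent a virus? That is a risk with short, weak or repetitive hits. Here, however, each fragment matches parechovirus at about 570 of 600 positions, and each specimen has several fragments supported by hundreds of reads. Miscalls and misjoins cannot build that from unrelated sequence, and parechovirus has no counterpart in the human genome. A 5% difference from a reference is ordinary for circulating strains.

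With separate batches and clean blanks also arguing against a shared contaminant, you could conclude that all three fluids contained human parechovirus RNA. Because it is a recognised cause of meningitis and encephalitis, especially in young infants, it is the likely cause where the clinical picture fits. The read counts would not give viral load, and assigning a type would normally need VP1 coverage.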